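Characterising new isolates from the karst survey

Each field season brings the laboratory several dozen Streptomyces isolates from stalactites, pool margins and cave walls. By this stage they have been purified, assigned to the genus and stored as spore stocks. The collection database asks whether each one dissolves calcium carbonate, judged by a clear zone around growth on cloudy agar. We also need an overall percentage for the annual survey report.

1. Prepare the primary agar without sugar. Per litre, use 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Leaving out the customary glucose matters most. Although it seems a sensible source of acid, on this base it can suppress clearing and conceal over half the dissolvers.

2. Prepare a matching batch with 5 g/l glucose. This catches the few strains that may require sugar.

3. If there is room, include 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. Here sugar tends to help, probably because its acids offset ammonia from amino acid breakdown. The sugar-free nutrient plate is therefore the first to drop.

4. Spot each isolate onto every medium and hold at 28°C for four weeks. Include uninoculated plates to reveal any changes unrelated to growth.

5. Log growth and halos separately, so that failure to grow is not mistaken for inability to dissolve.

6. Accept no negative without a sugar-free minimal plate. Vigorous, reproducible growth on glucose does not exclude suppression, so remove sugar before trying more. Do not substitute a pH indicator test, because acid producers often leave carbonate agar cloudy. Enter negatives as "no detectable dissolution" and name the media.

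7. Give the percentage positive on each medium and on at least one. The latter is a minimum, since other conditions could reveal more. State the nitrogen source, because ammonium salts can cause acidification during growth.

8. Tally isolates clearing only without glucose against those clearing only with it. The evidence for suppression is limited and its cause unknown, so this checks its direction in our own collection.

9. Describe positives as having laboratory capacity. Halos prove neither activity underground nor use of carbonate as a carbon source, since agar and asparagine also contain carbon.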